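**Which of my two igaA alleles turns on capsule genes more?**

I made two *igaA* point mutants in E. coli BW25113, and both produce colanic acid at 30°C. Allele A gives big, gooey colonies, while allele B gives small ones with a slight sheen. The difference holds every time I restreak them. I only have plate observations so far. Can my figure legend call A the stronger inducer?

**Accepted answer**

No, your plates leave that open. Restreaking shows that the appearance is reproducible, but gooeyness can largely track polymer released from the cells. If B keeps its capsule on the surface, it could look subdued while expressing the genes several times more strongly than A. A could also be stronger, as too few strains have been examined to support an inverse rule. Keep the legend to colony descriptions.

To get an answer, run RT-qPCR on *wza*, adding *rprA* as a second indicator of Rcs signaling. Express each relative to 16S rRNA, then divide by the BW25113 value. Use the liquid version of your plate medium and test both log and stationary phases. Stay at 30°C, since the phenotype may change at 37°C.

Take care when collecting cells, because those with attached capsule may barely sediment. Try 1 ml at 3,300 × g for 10 minutes and compare mid-tube turbidity with the unspun culture. If it remains cloudy, keep that liquid in your RNA preparation, or you may discard your most induced cells.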